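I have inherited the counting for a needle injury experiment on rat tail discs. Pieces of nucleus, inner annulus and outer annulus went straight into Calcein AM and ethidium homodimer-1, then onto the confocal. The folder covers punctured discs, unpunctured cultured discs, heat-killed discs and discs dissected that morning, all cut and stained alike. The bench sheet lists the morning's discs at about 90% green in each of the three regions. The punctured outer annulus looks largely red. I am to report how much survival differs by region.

A red outer annulus makes me pause, because direct staining can produce that picture in healthy tissue. In dense annulus such as the cow's, Calcein AM may miss living cells even in small pieces, while ethidium still labels the dead. Viability then comes out at a few percent. The remedy would be an hour in 1 mg/mL Collagenase P at 37°C before staining, and the heat-killed discs could never tell me whether it was needed.

The morning's discs can tell me. They had the same cutting and staining, and every region, outer annulus included, reads about 90%. That clears the roughly 85% I want from fresh tissue. Calcein evidently reaches living cells in this preparation, so I have no reason to ask for digestion or a repeat. I'll analyse the images I have.

First, I'll set the green and red thresholds using the fresh and killed images together, so that dim dead nuclei aren't overlooked. I'll confirm that the killed tissue scores close to zero, then leave the thresholds alone.

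Second, I'll have the filenames coded so that I don't know the groups while counting.

Third, I'll take at least three fields from each piece, using the same sampling rule throughout. I'll exclude margins damaged by the dissection blade but keep tissue around the needle track, since that injury is what we are studying.

Fourth, I'll count both colours and work out 100 × green/(green + red), keeping the three regions apart.

Finally, I'll combine fields into one value per region per disc and compare punctured with unpunctured cultured discs, allowing for discs that came from the same rat.

If the punctured outer annulus comes out lower, I'll report it as cell death associated with the injury, with the control values beside it.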